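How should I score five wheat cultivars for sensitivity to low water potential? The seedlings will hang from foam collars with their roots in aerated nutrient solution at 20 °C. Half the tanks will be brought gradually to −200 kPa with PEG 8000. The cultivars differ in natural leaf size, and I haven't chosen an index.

Before trusting any index of stunting, ask whether making water less available also makes the surroundings harder to grow through, because the index would add those effects together. That happens in pots. Loose loamy sand at your potential can reach 1 MPa of resistance, up from 0.3, and just 0.75 MPa stunts the leaves and tillering of well-supplied wheat. A pot ranking may then be mostly mechanical.

Hardening, however, needs solid particles that draw together as water leaves. Your roots hang in liquid in both treatments, so the ordinary approach will serve. Measure the same numbered leaf at full extension, divide each cultivar's stressed mean by its control mean, and rank the ratios, treating tanks as the replicates.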